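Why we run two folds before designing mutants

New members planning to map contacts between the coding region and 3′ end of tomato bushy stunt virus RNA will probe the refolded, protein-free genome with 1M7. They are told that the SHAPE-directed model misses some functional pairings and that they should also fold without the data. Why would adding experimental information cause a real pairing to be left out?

Part of the answer is that some functional pairings are largely unformed in this sample. SHAPE reports average flexibility, so the restraints favor structures lacking them. Whether they are absent because of refolding, missing proteins or transient pairing is unsettled, and our procedure is the same in each case.

1. Fold with restraints (slope 2.6, intercept −0.8 kcal/mol) and unrestricted pairing distance. This finds functional helices that thermodynamics alone overlooks.

2. Repeat with only the restraints removed. Suboptimal sampling and small parameter adjustments do not restore the omissions. This cheap step gives partial recovery, although the evidence is one known pairing.

3. Pool the long-range helices of both optimal models, retaining those with reactive strands or rival partners. Neither feature rules out function.

4. Look for known or covarying pairs absent from both. Forced ends and pseudoknot exclusion may block them, so first try released ends and a pseudoknot-aware search.

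5. Make disruptive and compensatory mutants, because probing cannot identify partners. Retest weak defects under competition, which can reveal them more clearly, and record rescued pairings as functional.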